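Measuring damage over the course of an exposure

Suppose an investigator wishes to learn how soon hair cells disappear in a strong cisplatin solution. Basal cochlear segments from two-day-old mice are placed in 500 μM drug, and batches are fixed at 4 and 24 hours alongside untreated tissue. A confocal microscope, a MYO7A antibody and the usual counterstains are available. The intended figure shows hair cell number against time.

A hair cell can lose its MYO7A staining and still be there. At this concentration the signal is normal at four hours, barely detectable at 24, and almost fully restored after a drug-free day. Inhibited protein synthesis is the likely, though unproven, explanation. A curve drawn from the antibody alone would therefore plunge even if no cell had died.

Build the figure from anatomy. Add phalloidin, DAPI and anti-cleaved caspase-3, and scan from the stereocilia through the supporting cell nuclei. Plot the number of cells per 100 μm that retain both an intact nucleus and an overlying bundle or cuticular plate, however dim their MYO7A. Keep a separate tally of dying cells, recognized by nuclear fragments or caspase labeling. Inspect orthogonal sections before assigning either sign, since supporting cells die directly beneath spared hair cells at this dose.

Include one more batch, fixed 24 hours after washout, to confirm that staining returns while numbers stay level. This pattern rests on limited work in neonatal tissue, and later survival needs its own time points.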